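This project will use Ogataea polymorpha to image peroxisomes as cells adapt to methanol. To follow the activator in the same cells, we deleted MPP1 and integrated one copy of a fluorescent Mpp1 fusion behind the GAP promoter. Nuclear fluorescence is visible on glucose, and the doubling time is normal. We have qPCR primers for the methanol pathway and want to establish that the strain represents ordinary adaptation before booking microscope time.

Pathway transcripts reflect the activator available after the shift, when native expression climbs and GAP output may drop. Fluorescence on glucose therefore cannot qualify this strain. A lone GAP-driven copy leaves targets underexpressed, making Komagataella phaffii slow on methanol and Candida boidinii unable to grow. The shortfall in Ogataea must be measured directly.

Our main comparison will set one, two and three verified copies against the same fusion under its native promoter, with wild type checking the tag.

We will quantify MPP1, alcohol oxidase, DAS and FLD1 before transfer and hourly through hour four, relative to ACT1 and the glucose-grown native-promoter strain. Additional cultures will be harvested after three hours at 0, 0.01, 0.1 and 1% methanol.

Several days of growth readings will be paired with supernatant formaldehyde assays (equal volume of Nash reagent, 30°C, 30 minutes, 410 nm, 0.04–0.2 mM standards).

The fewest copies reproducing control growth and formaldehyde removal will qualify for routine imaging. Experiments varying methanol concentration will use the native promoter, since recovered growth can conceal an abnormal response.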